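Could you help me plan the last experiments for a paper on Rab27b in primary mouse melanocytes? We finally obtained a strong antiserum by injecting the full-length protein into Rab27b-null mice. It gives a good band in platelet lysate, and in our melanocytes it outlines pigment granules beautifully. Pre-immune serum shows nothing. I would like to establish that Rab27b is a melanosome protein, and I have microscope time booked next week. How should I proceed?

Most people would begin by quantifying overlap with a melanosome marker. That would leave the identity of your signal open, because melanocytes carry plenty of the closely related Rab27a on those same granules. Your immunized mice expressed Rab27a, but they could still have made antibodies that bind it, and those would be missing from pre-immune serum.

In a simple linear model, Rab27b contributes T/(T + rP) of the signal, where T is its abundance, P is that of Rab27a, and r is the serum's relative reactivity toward Rab27a. With very little Rab27b, weak cross-reactivity could supply nearly the whole image. That makes the first step below your priority.

1. Measure both proteins in your actual melanocytes, with platelets as the positive control. Platelet expression tells you nothing about pigment cells. Load 25 µg of lysate beside about 2–8 ng of purified standards on each blot, then adjust the standards to bracket your bands.

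2. Establish band identity in a tissue that makes both proteins. Rab27b signal should disappear in its knockout. Signal that remains, falls in a Rab27a heterozygote and is lost without Rab27a belongs to Rab27a. These proteins are close in size, so one band may contain both.

3. Stain wild-type, Rab27b-null and Rab27a-null melanocytes together at fixed settings, or use verified knockdowns. If the outlines survive loss of Rab27b and vanish with Rab27a, you have been imaging Rab27a.

4. Should the serum bind Rab27a, try adsorption against that purified protein and repeat the validation. Should Rab27b fall below detection, study it in cells that express it, without claiming it is wholly absent here.

Blots cannot predict how strongly a serum cross-reacts after fixation, so spend your microscope time on step 3. Meanwhile, write only that the antiserum labels melanosomes. If Rab27b proves scarce and the serum recognizes Rab27a, say that the staining may well represent Rab27a and drop the localization claim.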